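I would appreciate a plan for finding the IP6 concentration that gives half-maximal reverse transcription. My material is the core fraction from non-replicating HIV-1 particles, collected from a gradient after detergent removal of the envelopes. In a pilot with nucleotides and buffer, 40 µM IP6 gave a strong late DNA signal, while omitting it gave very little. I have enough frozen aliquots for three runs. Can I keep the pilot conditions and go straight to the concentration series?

The usual approach is to keep conditions that give good DNA yield and vary IP6, and its weakness appears when enveloped particles are opened with melittin. A dose below roughly 2.5 µg/mL at 50 nM capsid protein can allow late synthesis without added IP6, possibly because remaining membrane shelters the core. Evidence for this is sparse, but it is a reason to titrate melittin with and without IP6 in those assays.

Your envelopes were removed with detergent, and the cores were then purified. There is no partial melittin treatment to worry about, and your pilot already responds to IP6. Go straight to the series.

1. Use the same core input, buffer, nucleotide concentrations and incubation time as in the pilot. Thaw one aliquot per run and handle all tubes alike, since isolated cores are fragile.

2. Prepare a zero-IP6 reaction and a twofold or threefold dilution series extending well below and above 40 µM. Count any IP6 carried in from the storage buffer when calculating final concentrations.

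3. Include a no-dNTP reaction to measure DNA already in the sample, plus a no-template control for the qPCR. Run each condition in duplicate if material permits.

4. Quantify early and late DNA against standard curves. Use late DNA for the main response and early DNA to see whether synthesis began.

5. Subtract the no-dNTP background and plot late copies against IP6 concentration. Fit a sigmoidal curve to obtain the concentration halfway between baseline and maximum. If the response has not levelled off, extend the range in the next run.

6. Fit the three runs separately and report the midpoint with its spread. If you also quote fold stimulation and the zero-IP6 signal is at background, calculate it from unsubtracted counts and give it as a lower bound.

Describe the result as the IP6 response of isolated cores in your buffer.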